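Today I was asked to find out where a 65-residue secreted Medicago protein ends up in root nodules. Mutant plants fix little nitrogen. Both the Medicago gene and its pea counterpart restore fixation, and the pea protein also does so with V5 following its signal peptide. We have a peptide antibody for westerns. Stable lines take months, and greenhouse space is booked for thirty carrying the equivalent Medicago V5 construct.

The usual course would be to copy the pea design, raise all thirty and image the brightest, but that stakes everything on one untested fusion. Proteins that substitute for each other can respond quite differently to a tag. Mine could be wholly inactive and still be delivered correctly. The evidence is too thin to give me odds or a safe sequence identity, so I need a pilot.

I will divide the space among the planned fusion, a single Strep version, a C-terminal version and the working pea fusion. If a fraction p of untagged lines rescues, ln(0.05)/ln(1 − p) lines, rounded up, gives an equally active fusion a 95% chance of showing rescue. I will measure nitrogenase activity against wild type, mutant and untagged complement, check size and secretion, and expand only what rescues.

If no Medicago fusion works, my images will come from the pea fusion, explicitly described as a stand-in. Either way, I will fractionate wild-type nodules and probe for the untagged protein, using compartment markers and a cytosolic marker to detect leakage.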